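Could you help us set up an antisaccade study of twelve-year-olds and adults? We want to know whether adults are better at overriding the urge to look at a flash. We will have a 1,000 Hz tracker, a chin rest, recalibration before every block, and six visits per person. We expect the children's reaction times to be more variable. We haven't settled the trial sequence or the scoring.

Fidgeting is the usual concern with children, but the chin rest and repeated calibration should take care of it.

Your groups will, however, spread their responses differently over time. Where the odds of success change from moment to moment, two groups with identical abilities can earn different averages simply by sampling different moments. If more of the children's saccades fall while the flash is attracting gaze, you will exaggerate their deficit. If they also forget the instruction more often, those errors will be blamed on reflexes too. Mean accuracy cannot separate capture from lapses or from timing.

What you need is each person's curve of accuracy against the interval from cue to saccade. Use the disappearance of the fixation spot as the go signal, present the cue after an unpredictable 0–350 ms, and start with a deadline 450 ms after the spot vanishes. Tell participants to go even if they must guess, and keep those trials, since they establish chance. Spread several thousand trials over the visits, and use sliding bins of 20–40 ms.

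Under such urgency, capture tends to peak near 100 ms, whereas reflex-like errors in unhurried human tasks often arrive at 160–250 ms. Labs disagree, so verify in your own pilot where the dip and plateau lie, extending the deadline if the children haven't levelled off by 300 ms. Compare the time of recovery to 75% correct and the size of the dip, and count lapses only on each group's plateau.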